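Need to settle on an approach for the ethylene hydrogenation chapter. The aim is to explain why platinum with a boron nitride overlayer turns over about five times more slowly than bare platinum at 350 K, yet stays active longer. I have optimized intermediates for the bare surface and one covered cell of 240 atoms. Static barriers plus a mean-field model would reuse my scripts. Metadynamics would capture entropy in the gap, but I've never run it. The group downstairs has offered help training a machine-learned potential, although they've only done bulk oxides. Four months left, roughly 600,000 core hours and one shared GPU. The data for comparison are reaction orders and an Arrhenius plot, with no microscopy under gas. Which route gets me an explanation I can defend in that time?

Use static barriers plus the mean-field model. A factor of five at 350 K corresponds to only 0.05 eV, below DFT error, so build your defence on reaction orders and apparent activation energy.

1. In month one, reproduce the bare platinum kinetics with a Horiuti-Polanyi model, including ethylidyne spectators and lateral interactions (about 75,000 core hours). Time one covered path to check the budget.
2. In month two, calculate covered adsorption, both hydrogenations and the key step towards ethylidyne, using one dispersion-corrected functional and a fully relaxed sheet (250,000). Start dimer searches from your bare saddles. Suppressed dehydrogenation would help explain the longer life.
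3. In month three, compare reaction under the sheet, limited entry at edges and reaction on exposed patches. Test the registry and a second functional, and vary energies by 0.1 to 0.2 eV (125,000). The real sheet may not slide to suit each intermediate, so repeat the covered steps with its atoms fixed at their starting x and y and free in z, beginning where it slid most. Run the model separately on each set, including entry, and report disagreements as ranges.
4. Keep month four and the remaining hours for writing and reruns.

Check your data first. Unchanged orders and Arrhenius slope suggest fewer accessible sites, while changes suggest altered energetics or transport. Without microscopy, present the geometry as consistent with the data.

Bracket the gap entropy between harmonic and free-translator limits. Only if that changes your conclusion would I sample one step, with experienced help. Leave the machine-learned potential for later, since validation alone could consume your four months.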